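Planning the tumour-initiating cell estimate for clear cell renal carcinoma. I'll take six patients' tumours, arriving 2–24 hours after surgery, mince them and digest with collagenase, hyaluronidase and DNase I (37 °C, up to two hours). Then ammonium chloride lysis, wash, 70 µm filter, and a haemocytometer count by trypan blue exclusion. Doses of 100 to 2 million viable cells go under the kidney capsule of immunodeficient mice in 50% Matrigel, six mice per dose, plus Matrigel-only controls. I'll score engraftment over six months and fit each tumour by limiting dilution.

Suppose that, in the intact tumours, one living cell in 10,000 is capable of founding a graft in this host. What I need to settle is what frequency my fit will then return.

Your fit measures successful founders per cell counted, so it returns 1 in 10,000 only if the counted cells keep the capacity they had in the tumour.

The 2–24 hour wait leaves tissue ischaemic, and mincing crushes and reoxygenates it. Collagenase and hyaluronidase then remove matrix survival signals, while contaminating proteases clip surface receptors, for up to two hours at a temperature that lets apoptosis proceed. DNase should do little to intact cells, and brief ammonium chloride exposure is probably a minor stress. Trypan blue then passes any cell with an intact membrane, including those already committed to die. Matrigel restores attachment, but cannot rescue those cells, and the cold wait and needle shear add injury after counting.

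Handling also changes the mixture. Large, lipid-rich carcinoma cells are fragile during pipetting and spinning, and the 70 µm filter removes undigested tumour clusters. Small leukocytes survive, pass through and get counted. Losing all cell types equally wouldn't alter the frequency, but this selective loss probably lowers it.

These effects multiply. As a rough illustration, if a fifth of counted tumour cells remain competent and their share of the suspension halves, you would obtain 1 in 100,000. That is well beyond the roughly two- to threefold uncertainty of such a fit, and Matrigel-only controls wouldn't reveal it.

Expect a frequency substantially below 1 in 10,000, plausibly by tenfold or more, although the factor needs measuring. Shorten transport and digestion, and check annexin V or active caspase alongside CD45 and CA9 at injection. Report the result as engrafting units per processed cell, a likely lower bound on the frequency in intact tumour.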